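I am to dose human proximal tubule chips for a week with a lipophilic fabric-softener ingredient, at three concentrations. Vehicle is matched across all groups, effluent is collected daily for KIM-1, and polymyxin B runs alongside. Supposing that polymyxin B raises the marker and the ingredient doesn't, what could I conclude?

Solvent effects are the usual objection, but matched vehicle covers those. What bothers me is that my subjects must do something extra before I can score them. Any such test overlooks those that have the property but omit the performance. Spinal-injured rats that could stay on a rotating rod sometimes don't try, and scoring them zero hides their ability.

My cells must express and shed KIM-1 as well as be hurt, so I might clear something harmful. On thin evidence, benzalkonium leaves it flat at tenfold a cell-killing concentration, despite a working polymyxin B control.

I could say only that release didn't increase at the nominal doses, with injury undetermined. To claim no detectable injury, I need negative live/dead counts in the chips at every dose. I also need LC–MS/MS of inlet medium, effluent and lysates to confirm delivery, since a lipophilic compound may stick to the device.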